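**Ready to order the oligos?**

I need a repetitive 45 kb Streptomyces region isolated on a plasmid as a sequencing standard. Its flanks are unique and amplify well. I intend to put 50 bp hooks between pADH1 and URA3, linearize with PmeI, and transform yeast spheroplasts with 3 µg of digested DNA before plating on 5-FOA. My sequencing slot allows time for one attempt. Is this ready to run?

**Best answer**

I'd change the vector first. You have put the working part of the design inside the safeguard, where there is very little room. A safeguard that forces the working part to shrink can cost you the product along with the background.

Specifically, the promoter tolerates about 130 bp before URA3, and hooks that fit there sometimes recover no clones, probably because they recombine inefficiently. They're a fair gamble when cheap construction is the priority, but you would be risking your slot.

Move the homology outside the cassette and make it about 1 kb per side. The left arm goes ahead of pADH1 and the right arm follows URA3, matching their order and direction in the genome. Both must lie within your restriction fragment. Keep PmeI in a short linker between promoter and gene, checking that it cuts neither arms nor backbone. This retains 5-FOA killing of reclosed vector for a few more PCRs. It can't guarantee success, so confirm candidates by PCR at both ends and the middle, and by digestion, before submitting one.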